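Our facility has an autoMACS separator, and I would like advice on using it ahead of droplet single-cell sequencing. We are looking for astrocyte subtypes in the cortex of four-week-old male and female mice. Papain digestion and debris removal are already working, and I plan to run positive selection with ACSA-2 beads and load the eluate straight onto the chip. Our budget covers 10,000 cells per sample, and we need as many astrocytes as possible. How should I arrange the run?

Schedule two separations, with O4 depletion first. Automation does not change what the beads bind, and ACSA-2 selection at this age can bring along enough oligodendroglia to occupy a third of your cell budget. You could discard their profiles afterwards, but you would have paid for 10,000 cells to obtain roughly 6,000 astrocytes.

Fc-block the cleaned suspension, refrigerate it with anti-O4 beads for 15 minutes, and wash. Run a depletion program using the instrument's recommended volumes, and take the negative fraction forward. Rinse the system, pellet those cells, label them with ACSA-2 beads for 15 minutes, wash and run positive selection. Never combine the two labels, or astrocytes will leave with the unwanted cells.

The same budget might then buy about 8,500 astrocytes and only around 600 O4-positive cells. These are tentative projections from manual columns, so try both routes on your separator with one divided sample. Count the recovered cells and measure ACSA-2, O4 and viability by flow cytometry. Omit depletion if contamination is already low, or if cells bearing both markers are among the subtypes you want.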